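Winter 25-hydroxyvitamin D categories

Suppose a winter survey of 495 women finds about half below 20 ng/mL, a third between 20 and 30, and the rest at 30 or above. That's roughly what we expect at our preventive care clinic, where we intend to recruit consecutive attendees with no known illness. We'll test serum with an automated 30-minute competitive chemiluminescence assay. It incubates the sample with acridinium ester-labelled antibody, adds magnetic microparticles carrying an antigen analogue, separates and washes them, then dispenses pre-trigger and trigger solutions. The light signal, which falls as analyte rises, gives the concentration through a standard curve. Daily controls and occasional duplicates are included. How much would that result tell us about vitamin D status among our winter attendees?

It would tell you that low vitamin D is common among your healthy female winter attendees. About half would be below the usual deficiency cutoff of 20 ng/mL, and only about one in six would reach 30. With 495 women, the 95% margin on each proportion is roughly three to four and a half percentage points, and consecutive recruitment limits selection within the clinic.

Because less light means a higher result, you might wonder whether bilirubin in serum could absorb the emission or disturb antibody binding. To absorb much light, it would have to be present at the flash, but the particles are washed before the triggers are added. It is present during binding, but women without known illness generally have about 1 mg/dL or less, while interference usually requires the much higher levels of obvious jaundice. Even Gilbert's syndrome typically stays below about 3 mg/dL. An occasional jaundiced sample would hardly matter either, since five misclassified women would move a category by only one percentage point.

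The straightforward reading therefore holds. With controls in range, you can report that roughly 46 to 54% of such attendees are below 20 ng/mL in winter by this assay, and about five in six are below 30.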